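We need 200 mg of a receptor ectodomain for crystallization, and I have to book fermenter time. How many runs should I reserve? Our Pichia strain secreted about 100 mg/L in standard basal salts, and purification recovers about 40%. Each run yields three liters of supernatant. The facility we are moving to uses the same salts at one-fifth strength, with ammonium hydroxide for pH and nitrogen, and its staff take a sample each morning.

Your figures give 120 mg per run, which suggests two runs, but they assume that the protein survives in the new medium. Have the facility include 5 g/L ammonium chloride from the start, ahead of pH adjustment.

Their recipe contains far less acid, so it takes up far less ammonia and starts with only a fifth of your accustomed nitrogen reserve. Automatic base addition may not keep up with demand. Proteolysis in such cultures can be sudden and complete, so one morning's sample could look excellent and the next be empty. Booking more unsupplemented runs could simply repeat the loss.

Reserve one supplemented pilot and two production slots. The pilot matters because evidence for this remedy covers few proteins. From the glycerol feed onward, collect samples every few hours for ammonium assays and reducing gels. Add ammonium if depletion approaches, and harvest at the peak of uncleaved ectodomain.

Then recalculate the number of runs as 200 ÷ (intact mg/L × 3 × 0.4), rounding up. Allow for dilution or diafiltration before any ion exchange step.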